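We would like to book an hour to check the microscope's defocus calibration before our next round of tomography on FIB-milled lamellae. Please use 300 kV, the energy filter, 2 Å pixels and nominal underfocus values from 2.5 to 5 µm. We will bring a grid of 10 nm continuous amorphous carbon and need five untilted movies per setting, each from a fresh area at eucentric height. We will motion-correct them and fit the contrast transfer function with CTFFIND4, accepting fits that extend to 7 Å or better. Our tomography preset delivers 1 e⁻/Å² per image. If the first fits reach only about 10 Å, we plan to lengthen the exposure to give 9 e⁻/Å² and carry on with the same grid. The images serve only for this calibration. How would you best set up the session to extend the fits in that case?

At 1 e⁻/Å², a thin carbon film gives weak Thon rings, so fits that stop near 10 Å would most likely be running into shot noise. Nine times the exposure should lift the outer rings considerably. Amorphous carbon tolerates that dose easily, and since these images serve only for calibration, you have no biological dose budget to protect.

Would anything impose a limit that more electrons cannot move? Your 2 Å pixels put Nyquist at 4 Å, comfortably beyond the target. The rings crowd most at 5 µm underfocus. Their spacing near 7 Å is that resolution divided by twice the product of wavelength and defocus, or 7/(2 × 0.0197 × 50,000), which comes to 0.0036 reciprocal ångströms. A 512-pixel fitting box samples that interval about 3.6 times, above the minimum of two. Depth within the specimen could blur the outer rings in something as thick as a lamella, but your untilted film spans only 10 nm of defocus, far too little to matter at this resolution.

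That leaves nothing obvious to stop the extra electrons from helping. Longer exposures allow more drift, but you are correcting motion, and they leave the lens settings alone, so the calibration will carry over to your tomography.

I expect your fallback to reach 7 Å, with the least margin at 5 µm. If the fits stall near 10 Å, lengthen the exposure to 9 e⁻/Å² at the same dose rate, adding frames so that drift remains correctable. Then finish the series on the same carbon, as you proposed.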